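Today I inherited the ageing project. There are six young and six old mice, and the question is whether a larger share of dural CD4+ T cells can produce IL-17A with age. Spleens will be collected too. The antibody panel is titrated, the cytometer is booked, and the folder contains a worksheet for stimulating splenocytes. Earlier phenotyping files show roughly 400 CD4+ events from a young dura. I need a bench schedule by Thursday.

My instinct is to make suspensions of everything and stimulate them together. That suits spleen, but it reportedly costs dural cells a good deal of viability. Can I afford that? Counting error is √(p(1−p)/n), so a 10% frequency carries 1.5 percentage points with 400 cells and three with 100. If IL-17A producers died preferentially, the estimate itself would shift.

So the duras will meet the stimulus before they meet any enzyme. Each goes, in one piece, into serum-containing RPMI with PMA (20 ng/mL), ionomycin (1 µg/mL) and brefeldin A for four hours at 37°C. Only then do I give it 30 warm minutes in collagenase D (2.5 mg/mL) and DNase I (125 µg/mL), dissociate, filter, wash and stain. I'll keep brefeldin A in the digest, an untested precaution, since its block is reversible.

I have no figure for the survival gain, so I'll rehearse both sequences on spare matched duras, recording viability, live CD4+ numbers and IL-17A above a brefeldin-only dura. Any comparison with spleen must acknowledge the different handling.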